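A quick look at a green ring around a chloroplast can put a protein in the wrong place. The microscopist takes it for a fluorescent tag in the organelle's envelope, yet chloroplasts can produce that ring unaided. Untagged cells, imaged identically, reveal it.

Microbiologists can be misled in the opposite direction. They track growth by how much light a culture blocks, but bacteria in brown wood extract can lighten the liquid, probably by degrading its components. Growth then reads low, even against sterile medium. In both cases, the sample itself contributes to a reading credited wholly to the target.

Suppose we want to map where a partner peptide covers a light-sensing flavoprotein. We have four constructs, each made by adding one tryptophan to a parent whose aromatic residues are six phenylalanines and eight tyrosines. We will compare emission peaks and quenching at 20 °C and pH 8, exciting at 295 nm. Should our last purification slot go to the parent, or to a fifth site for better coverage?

Every point on this map assumes that the surrounding material is dark. If it shines in the same band, its properties get assigned to the probe. The parent is our untagged cell, and buffer, like sterile medium, misses whatever the specimen contributes.

There is a candidate for such light. Some protein tyrosines ionize near pH 8, and tyrosinate emits at 340–345 nm, just like a partly exposed tryptophan. This probably explains the glow of a tryptophan-free flavoprotein, though the evidence is limited. Covered sites could look open, and part of the contact would be missed.

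Purify the parent, because 295 nm excites tyrosinate as well as tryptophan. Measure it at matched concentration, pH and settings, with and without peptide, since backgrounds can change. If it emits, subtraction is only approximate, as mutation may alter the glow. Put 7-azatryptophan at each site, excite at 310 nm and read near 380 nm, checking that unlabelled protein gives no band and labelled protein still works.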